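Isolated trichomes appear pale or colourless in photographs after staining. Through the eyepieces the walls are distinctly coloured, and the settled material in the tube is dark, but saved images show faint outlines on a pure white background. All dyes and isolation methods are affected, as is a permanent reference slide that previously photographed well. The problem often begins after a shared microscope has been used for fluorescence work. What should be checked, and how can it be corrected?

The camera is almost certainly overexposing, probably because it has kept the long exposure or high gain used for fluorescence. The colour through the eyepieces and the affected reference slide show that the staining is fine.

Put the reference slide on and open the live histogram. If the pixels pile up at the right edge, shorten the exposure. Colour returning as you do so confirms the cause. Work through the settings in this order:

- Turn off auto-exposure, set gain to its minimum and switch off binning. Adjust exposure until empty background is about 80 to 90% of maximum, or roughly 205 to 230 in an 8-bit image, with no colour channel saturated.
- Reset the display to its full range, with gamma at 1 and auto-contrast off. A narrow range chosen for dim fluorescence can wash out a properly exposed image and be carried into exported files.
- Confirm that the colour camera or colour mode is selected, then set white balance on an empty area. Do this after correcting exposure, since it is unreliable on a saturated background.
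- Move the fluorescence cube out of the light path, select the bright-field condenser position and set Köhler illumination. Then recheck exposure and white balance.

If the live image looks right but the saved one is pale, the export scaling is the likely culprit, so open the original file in Fiji and inspect its pixel values. This also tells you whether earlier images can be rescued. Unsaturated originals can simply be exported again, but clipped ones have lost information and must be retaken.

If the problem persists, restore the software defaults and retake any shading correction, then ask whoever manages the microscope to check the camera. A phone held at the eyepiece will provide a temporary record of slides that may fade.

Once it looks right, save a named bright-field preset and photograph the reference slide at the start of each session.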